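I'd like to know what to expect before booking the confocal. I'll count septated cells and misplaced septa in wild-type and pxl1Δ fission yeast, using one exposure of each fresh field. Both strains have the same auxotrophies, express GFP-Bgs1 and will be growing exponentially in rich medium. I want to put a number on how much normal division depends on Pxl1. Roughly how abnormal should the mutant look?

Light damage is what people usually fear, but a single exposure gives it no time to move a septum. Consider instead that your marker is also a participant in the process. Joining a bulky group to a working protein can change its performance. A light-driven ion pump, for example, can lose its current when a fluorescent protein is attached directly to its end.

Your participant is Bgs1, which synthesises the primary septum. You might predict that tagging it would make things worse, but this particular fusion helps the mutant, and you would credit Pxl1 with too little.

With native Bgs1, nearly half of pxl1Δ cells are septated, and about 30% of septa sit over a tenth of a cell length from the centre. Expect milder defects, because GFP-Bgs1 partially suppresses both ring sliding and the septation problem. How much milder needs measuring in your strains. Bring an otherwise identical untagged pair, stain all four with Calcofluor White, and count singly septated and multiseptated cells separately. Take your number for Pxl1 from the untagged pair.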